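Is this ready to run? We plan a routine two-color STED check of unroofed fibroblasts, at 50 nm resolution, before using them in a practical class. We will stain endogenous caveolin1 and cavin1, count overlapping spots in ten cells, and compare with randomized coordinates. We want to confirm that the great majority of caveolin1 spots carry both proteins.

Best answer: Overexpression is the usual objection to colocalization, but your proteins are endogenous.

The design does resemble a risky one, in which shared pixels are taken to mean a shared structure. That misleads when a nearby object can supply much of the count. Caveolae often sit against clathrin coats, whose proteins can overlap up to about a fifth of them and survive randomization and membrane controls. An unknown protein scoring that low needs clathrin as a third color and spot-by-spot comparison.

Your target, however, is cavin1, an established part of the caveolar coat that normally marks over 90% of caveolin1 spots. That is far beyond what clathrin neighbors contribute, and you have no weak association to interpret. Run it with two colors as planned. Detect the caveolin1 spots, count those with above-background cavin1 within about 75 nm of the center, and report that fraction beside the randomized value.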